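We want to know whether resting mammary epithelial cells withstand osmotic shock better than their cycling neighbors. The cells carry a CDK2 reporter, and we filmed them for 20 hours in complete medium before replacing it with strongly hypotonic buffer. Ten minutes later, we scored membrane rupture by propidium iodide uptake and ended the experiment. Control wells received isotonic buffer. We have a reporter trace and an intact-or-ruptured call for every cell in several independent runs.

Most people would first label each cell quiescent or cycling at the moment of treatment and compare the surviving fractions. To see whether that works, consider how those fractions arise.

Let Q be the survival of cells that start quiescent. Among cells that start out cycling, a fraction f enters quiescence under stress and survives with probability C, while the rest keep cycling and survive with probability P. Their combined survival is f × C + (1 − f) × P.

The measured gap is therefore Q − f × C − (1 − f) × P. If newly quiescent cells do as well as those already resting, C equals Q, and this reduces to (1 − f) × (Q − P).

Over a day or two of stress, f can be large enough to hide most of a protective effect. Such experiments need continued CDK2 tracking, with converting lineages analyzed separately.

Here, survival was scored after ten minutes. Settling into quiescence takes hours, so f is effectively zero and the measured gap is simply Q − P. The usual comparison is right, and it proceeds as follows.

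1. Calculate each cell's cytoplasmic-to-nuclear reporter ratio from the frames before the buffer change.
2. Label cells with sustained low activity quiescent and those with rising or high activity cycling. Calibrate the cutoff on untreated traces, starting near 0.5.
3. Within each run, divide the number of intact cells in each group by its starting number, counting cells that burst and vanished as ruptured.
4. Subtract cycling survival from quiescent survival, and do the same for the isotonic controls to check for handling damage.
5. Report the mean difference with a confidence interval across runs.

The result shows whether quiescent cells better resist immediate rupture. It does not address later regrowth.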